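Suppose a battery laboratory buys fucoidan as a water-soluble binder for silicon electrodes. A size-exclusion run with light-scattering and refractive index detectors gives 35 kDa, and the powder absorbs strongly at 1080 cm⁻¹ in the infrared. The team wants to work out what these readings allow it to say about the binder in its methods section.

Neither detector signal identifies the dissolved substance. Scattering scales with concentration times molar mass, and refractive index response scales with concentration, so their ratio yields a mass for whatever elutes. Likewise, absorption at 1080 cm⁻¹ arises from carbon–oxygen bonds, which mannitol also has. Both readings are therefore possible without fucoidan. It follows that each lot needs tests of its defining components before being named or used. Quantify fucose by hydrolysis and chromatography, and confirm sulfate through absorption at 1210–1260 cm⁻¹ and sulfur analysis. Write "fucoidan" only if both are substantial.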